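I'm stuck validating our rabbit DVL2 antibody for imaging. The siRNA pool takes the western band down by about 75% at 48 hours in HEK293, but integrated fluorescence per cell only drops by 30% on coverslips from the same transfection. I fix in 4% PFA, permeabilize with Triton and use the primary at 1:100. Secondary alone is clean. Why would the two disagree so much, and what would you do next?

My best bet is that the antibody adds nonspecific fluorescence at 1:100. A blot separates DVL2 from other targets by size, whereas imaging sums them, and secondary alone doesn't test for this. If the knockdown is really 75%, only about 40% of your control signal is DVL2.

I'd work through these in order:

- Excess primary is the easiest to fix. Try 1:100, 1:300, 1:1,000 and 1:3,000 overnight at 4°C on control and knockdown coverslips, after an hour in 5% normal serum. Pick the best ratio between them.
- Unsubtracted background also compresses the difference. You can check today by subtracting the secondary-only cell intensity and confirming that no puncta are saturated.
- True cross-reactivity is likely if dilution dims both samples equally. Try methanol for 10 minutes at -20°C, which exposes different epitopes.

Look at what disappears, too. DVL2 should be mostly cytoplasmic, often diffuse or finely punctate, so unchanged nuclear or filamentous staining is suspect. One large perinuclear spot may be real DVL2, though, since HEK293's adenoviral E1B-55k protein can gather it into an aggregate. Not every culture shows this, so co-stain for E1B-55k if you see one. Mixing knockdown cells with dye-labeled controls on one coverslip makes comparing them much easier.

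If the drop approaches 60 to 70%, you have a usable protocol. Otherwise, test another antibody, ideally against DVL2 knockout cells, or tag the endogenous protein, and keep this one for blots.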